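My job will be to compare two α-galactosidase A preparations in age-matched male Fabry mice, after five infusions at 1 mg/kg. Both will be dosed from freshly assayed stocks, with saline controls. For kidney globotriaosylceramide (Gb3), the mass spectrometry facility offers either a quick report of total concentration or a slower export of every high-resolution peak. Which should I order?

I'd ordinarily worry about degraded enzyme, but the fresh assays cover that.

What bothers me is having the addition done before I see the ingredients. Parts that behave differently can add up to very little movement. I remember that dendritic cell depletion in inflamed lung can seem to fail because one subtype increases while others are lost.

My peaks include a stationary group instead of a growing one, but it would still prop up both totals. I could end up calling a real difference a draw.

Specifically, these kidneys keep their mono- and di-hydroxylated Gb3 through treatment and lose the non-hydroxylated kind. I'll order the export and assign all three classes before comparing groups. My primary result will be the ratio of geometric means for non-hydroxylated Gb3, with its confidence interval. Each hydroxylated class gets its own percent-of-saline figure.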